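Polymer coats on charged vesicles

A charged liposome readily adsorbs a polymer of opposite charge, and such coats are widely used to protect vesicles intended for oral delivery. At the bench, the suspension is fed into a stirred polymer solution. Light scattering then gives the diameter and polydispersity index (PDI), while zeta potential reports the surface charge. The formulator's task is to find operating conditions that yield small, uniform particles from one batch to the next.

It is customary to compare several dropwise rates and dismiss the variable if they agree. Yet agreement may mean that every rate permits the same aggregation. The probable cause is that vesicles entering early reverse their charge and attract those entering late, even with polymer in excess.

A sound comparison must include nearly instantaneous addition. Measure the bare vesicles, then add them to vigorously stirred excess polymer slowly, at about 250 µL/s, and in one swift injection, replicating each condition. Duration is volume divided by rate, so a milliliter at 250 µL/s enters in four seconds. Keep the rate that consistently leaves size and PDI nearest their starting values, and inspect the product by electron microscopy. Zeta potential establishes adsorption but is a poor guide to rate.

Should clumping continue, increase stirring or vesicle charge, or dilute the vesicles. Vary polymer concentration in both directions, since too little causes aggregation and more can enlarge particles.

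The evidence on rate is narrow, so the benefit must be measured for each formulation.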